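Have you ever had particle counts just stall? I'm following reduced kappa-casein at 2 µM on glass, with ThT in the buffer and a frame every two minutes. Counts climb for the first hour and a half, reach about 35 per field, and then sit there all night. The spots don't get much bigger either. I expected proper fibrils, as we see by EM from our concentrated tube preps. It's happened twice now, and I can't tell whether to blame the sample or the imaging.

My bet is the sample: at 2 µM, glass can adsorb much of the protein and starve growth. Short fibrils also look like spots until they exceed about 300 nm, so check whether yours are brightening.

Next time, inspect unexposed fields after the stall:

- If they have more or longer particles, illumination is bleaching ThT or damaging protein. Lower the power and image every 15 minutes.
- If they look the same, add freshly reduced protein. Renewed growth suggests depletion, so try PEG-passivated glass and 10 to 20 µM protein.
- If neither applies, ThT itself may be altering assembly. Run a dye-free chamber and stain at the end.

Alongside, incubate a 2 µM tube for EM, matching your concentrated prep's temperature and reductant, to see whether fibrils form at this dilution.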